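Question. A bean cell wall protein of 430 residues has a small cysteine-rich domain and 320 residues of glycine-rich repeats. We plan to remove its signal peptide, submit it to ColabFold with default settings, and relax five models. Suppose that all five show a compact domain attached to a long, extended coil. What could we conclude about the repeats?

Model answer. Most of this chain is written in very few letters, and its prediction depends on a search for relatives. Fast searches can pass over such sequence, probably because they suppress matches of biased composition. A predictor left with almost no relatives tends to draw coil, whether or not a fold exists.

Here the cysteine-rich domain might collect nearly all the hits. Calling the repeats a flexible tether could then mistake missing input for a property of the wall protein. Five models sharing one alignment would share its gaps. This happens with silk, but for a plant protein it is only a suspicion.

We can therefore conclude little until we count non-gap sequences at each residue. ColabFold's MMseqs2 search can leave repeats almost unaligned where Jackhmmer finds hundreds of times more sequences. Search the unmasked chain with Jackhmmer against UniRef90, small BFD and MGnify, merge the hits, confirm that the repeats gained depth, and predict again. Persistent coil would make disorder more plausible. A recurring fold should be reported as an alignment-dependent hypothesis.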